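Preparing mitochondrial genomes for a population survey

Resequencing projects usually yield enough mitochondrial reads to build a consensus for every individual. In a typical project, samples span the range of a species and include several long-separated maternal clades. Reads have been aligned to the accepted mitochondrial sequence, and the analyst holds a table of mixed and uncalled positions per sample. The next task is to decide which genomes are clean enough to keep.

A cutoff applied to this table can preferentially discard the clades farthest from the reference. Divergence can inflate both counts, even with deep coverage, mapping quality above 30 and a 15% minor allele threshold. Each sample must therefore be remapped within its own clade before it is judged.

Use the initial alignment to assign clades from a coding-region tree. For each, choose a complete sequence near the root, without gaps, nonsense variants, numerous private mutations or clustered reversions. Align all samples to each sequence separately under identical settings, and compare mixed and missing coding counts within clades by a rank test. Clades that each fare worse on another's reference indicate bias. This check matters because the supporting evidence is narrow, and the effect may shrink when the reference includes nuclear sequence.

Carry forward only the matched alignments. Exclude samples whose mixed or missing counts exceed the upper quartile plus 1.5 interquartile ranges, setting separate limits where clade distributions differ. Remaining mixed sites may still reflect contamination or nuclear copies.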